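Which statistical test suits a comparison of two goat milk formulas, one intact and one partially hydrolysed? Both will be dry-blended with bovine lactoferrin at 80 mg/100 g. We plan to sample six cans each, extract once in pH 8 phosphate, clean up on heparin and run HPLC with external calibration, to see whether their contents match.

**Best answer:** Any test will assume that two different materials give up the same fraction of their contents. Ingredients can hold a target back or hinder its capture, and external standards reveal neither. If one formula yields its lactoferrin less readily, you will wrongly call it underdosed.

For goat products this is only a suspicion. Plain phosphate often suits dairy foods, but recovery from partially hydrolysed formula varies widely among labs, for untested reasons.

Spike each formula and measure recovery, beginning with two warm phosphate extractions. Below 90%, try pH 6.0 phosphate containing 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. Include all four and hold that pH, since recovery with them drops towards 8. The recipe comes from one lab, so repeat the spikes, and consider two or three extractions at your dose. When both recoveries are high and similar, report the difference with a Welch confidence interval.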